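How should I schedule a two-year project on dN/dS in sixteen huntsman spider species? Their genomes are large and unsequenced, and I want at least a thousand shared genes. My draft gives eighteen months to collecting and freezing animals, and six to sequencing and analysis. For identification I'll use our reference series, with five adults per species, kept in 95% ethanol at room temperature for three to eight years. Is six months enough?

Look first at the eighteen months, which go to replacing samples whose usefulness hasn't been measured. Workarounds like that are often unnecessary, because detection can run on remnants of something badly damaged. Tissue dissolved with collagenase still gives a strong collagen IV signal in a mass spectrometer, probably from end domains that the enzyme cannot digest.

For you, the remnants are pieces of messenger RNA in the reference series, probably preserved by dehydration, and assembly can stitch them together. Your schedule therefore probably overstates the fieldwork and squeezes the analysis for no reason.

Put an RNA pilot at the start, because spiders with that storage history can provide a few thousand shared single-copy genes and BUSCO scores approaching 90%. Keep one voucher per species. Grind a few others whole over liquid nitrogen, including an eight-year-old specimen, and extract with TRIzol and glycogen, scaling up from 900 µl for animals this large. Sequence low-input amplified cDNA, and count complete and fragmented BUSCOs separately. If the pilot passes, process the series, allow time for repeats, and book fieldwork only for species that fail repeatedly.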